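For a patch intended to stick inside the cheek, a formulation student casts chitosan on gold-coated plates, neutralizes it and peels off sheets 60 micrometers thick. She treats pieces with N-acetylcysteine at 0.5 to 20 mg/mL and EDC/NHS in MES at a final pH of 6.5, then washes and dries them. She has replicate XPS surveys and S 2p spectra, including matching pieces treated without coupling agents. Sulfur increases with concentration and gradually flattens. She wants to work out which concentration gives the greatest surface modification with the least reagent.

Choose the lowest concentration on the sulfur plateau, after the ordinary background corrections. The justification follows from where the signal originates.

1. XPS detects electrons from roughly the outer 10 nm. In general, the sulfur in that region is a sum:

S(total) = S(grafted) + S(adsorbed) + S(oxidized or buffer) + S(metal-bound).

2. Decide whether the last term can exist. It matters when chitosan only 10–20 nm thick is treated while lying on gold. Excess thiol then appears to displace the polymer and occupy the metal, so more sulfur can mean less coating. Such films must first be screened for thinning and increasing gold, which precede detectable thiolate. These sheets are thousands of times thicker and were peeled off before treatment. No gold interface is present, so the term is zero and that screening is unnecessary.

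3. Remove the oxidized and buffer contribution. It lies at 168–169 eV, well apart from thiol and disulfide near 164 eV. If f is the fraction of the fitted S 2p area near 164 eV, then:

S(164) = f × S(total) = S(grafted) + S(adsorbed).

4. Estimate adsorption from the pieces treated without EDC/NHS, which met the same thiol concentration without activation. Subtraction gives:

S(grafted) ≈ S(164, coupled) − S(164, control).

5. Plot this difference against concentration. Accessible amines and coupling agent are both limited, so adding thiol eventually brings little further grafting. Select the first concentration whose mean cannot be distinguished from those above it, given the scatter among replicates. If the peaks are weak, collect more scans before deciding.

6. Soak the selected material under its intended conditions of use and measure again to confirm that the sulfur persists.

The result describes the sheet's surface and includes disulfide as well as free thiol. Within those limits, the student can read a higher corrected sulfur value as more grafting, just as she would expect.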